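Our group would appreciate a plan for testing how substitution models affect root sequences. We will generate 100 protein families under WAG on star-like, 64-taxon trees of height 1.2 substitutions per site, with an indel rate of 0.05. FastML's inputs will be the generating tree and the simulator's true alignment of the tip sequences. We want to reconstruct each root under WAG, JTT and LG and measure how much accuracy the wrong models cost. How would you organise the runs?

Your design can go ahead as it stands. Families this divergent, gappy and star-like do cause trouble when an aligner has to infer the columns. The true guide tree then harms near-root ancestors with PAGAN and Clustal Omega while helping PRANK, and MAFFT L-INS-i or E-INS-i is the best choice. But your columns come directly from the simulator's record of which residues are homologous. No aligner runs, so no guide tree can affect them. Your tree serves only for reconstruction, where it is the right one to use.

1. Generate the 100 families. For each, save the rooted tree with its branch lengths, the true tip alignment and the true root, keeping the correspondence between root residues and alignment columns.

2. Pass the tip alignment and tree to FastML as they are. Hold the branch lengths at their generating values, so that the substitution matrix is the only thing that varies.

3. Run marginal reconstruction under WAG, with maximum-likelihood indels and a nongap probability cut-off of 0.50. Match the treatment of rate variation among sites to your simulation.

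4. Repeat under JTT and LG with every other setting unchanged. This gives three inferred roots for each family.

5. Compare each inferred root with the true one, column by column. Count correct residues, wrong residues, missing residues and extra residues, and use the same definition of accuracy for all three models.

6. Within each family, subtract the JTT accuracy and the LG accuracy from the WAG accuracy. Pairing the results in this way keeps differences in difficulty between families from obscuring the model effect.

7. Average each set of differences over the 100 families, and report the two means with their confidence intervals as the cost of using the wrong model.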